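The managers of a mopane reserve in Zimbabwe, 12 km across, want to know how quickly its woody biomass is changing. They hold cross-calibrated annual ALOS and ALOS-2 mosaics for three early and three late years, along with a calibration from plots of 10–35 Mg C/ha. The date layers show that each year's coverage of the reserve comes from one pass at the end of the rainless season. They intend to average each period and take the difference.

Start from how a mosaic pixel gets its value. In linear power, the backscatter at location x in year t is approximately

P(x, t) = f(B(x, t)) × a(p, t) + noise,

where B is biomass, f is the calibration curve, and a describes moisture and provider adjustment on path p. Ignoring noise, the ratio of two years is the true backscatter ratio multiplied by a(late)/a(early).

When a map spans paths imaged under different conditions, that multiplier jumps at path edges and makes stripes of false change. Because a includes the provider's adjustments, regression on soil moisture may not remove them. One would then compute change for every early–late pair, flag locally outlying path combinations, and downweight the years involved.

Here, however, each year comes from a single pass at the end of the dry season. No seam crosses the reserve, and the ground should be similarly dry each time, so the multiplier is close to one. There are no neighbouring paths within the reserve to compare. What remains is mainly random noise of similar size each year, for which equal weights are appropriate. The managers' plan follows directly.

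1. Aggregate each mosaic to one hectare in linear power to suppress speckle.
2. Calculate each period's mean as (P₁ + P₂ + P₃)/3, which divides independent noise by √3.
3. Average the acquisition dates in the same way to obtain T(early) and T(late), in years.
4. Convert both backscatter means to biomass. The plots lie below saturation, which sets in around 50–75 Mg C/ha.
5. Calculate the annual rate as [B(late) − B(early)] / [T(late) − T(early)].
6. Estimate the standard error of the means at stable sites, and propagate it with calibration error.

Finally, make the ordinary checks that stable sites show little change and known clearings appear, remembering that averages can hide disturbances lasting only a year or two.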